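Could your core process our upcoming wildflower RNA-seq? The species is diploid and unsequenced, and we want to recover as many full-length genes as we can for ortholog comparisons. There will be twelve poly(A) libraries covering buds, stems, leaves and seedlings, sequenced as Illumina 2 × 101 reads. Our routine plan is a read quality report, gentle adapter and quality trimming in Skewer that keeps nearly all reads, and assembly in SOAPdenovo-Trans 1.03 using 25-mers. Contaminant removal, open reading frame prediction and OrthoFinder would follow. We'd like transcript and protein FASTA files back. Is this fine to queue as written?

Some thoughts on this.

The goal is full-length genes, so I am asking what could make an intact gene look truncated or missing. Four tissue types across twelve libraries should sample the expressed genes broadly, although genes confined to other tissues will be absent. Diploidy spares us the trouble of separating homoeologues, gentle trimming preserves coverage, and 25-mers are reasonable for 101-base reads. Contaminants posing as plant genes are already dealt with.

That leaves what the assembler hands to the open reading frame predictor. SOAPdenovo-Trans builds contigs and then joins them into scaffolds using read pairs. Where it cannot recover the intervening sequence, it leaves a run of Ns whose length is estimated from the insert size. Its internal gap filling can leave many of these unresolved, and the plan has no separate gap-closing step. A wild plant may well be heterozygous, which adds branches to the graph and more places for contigs to break.

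A scaffold could therefore look full length while lacking part of its coding sequence. If the estimated gap preserves the frame, the protein contains unknown residues. If it does not, translation soon meets a false stop, and the protein is shortened or split. Using the unscaffolded contigs would avoid the Ns but leave the fragments. OrthoFinder would still run, with two pieces of one gene potentially looking like paralogues and a discarded short piece looking like gene loss. Transcript length statistics would not reveal the problem.

Gap closing would repair some of this, but nothing has been assembled yet, and the same reads suit an assembler that reconstructs continuous transcripts. I am fairly confident that the routine plan would recover fewer complete proteins than these data allow, though I cannot say how many fewer.

I would queue it with Trinity replacing SOAPdenovo-Trans, return the full transcript and protein FASTA files, and pass one representative protein per gene to OrthoFinder.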